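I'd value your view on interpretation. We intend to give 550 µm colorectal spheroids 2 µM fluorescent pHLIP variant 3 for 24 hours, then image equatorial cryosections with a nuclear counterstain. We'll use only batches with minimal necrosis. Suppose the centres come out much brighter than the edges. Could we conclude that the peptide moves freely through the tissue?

Many would blame dead tissue for a bright centre, but your choice of batches makes that unlikely.

The difficulty is that you would be inferring ease of travel from the amount left after a long wait. A substance that trickles in and seldom leaves can reach high levels despite a substantial barrier. Here acidity drives the peptide into membranes, where it probably remains, so you could credit it with excellent penetration that it doesn't have.

A much brighter core is the expected result at this dose and time, together with a moderate nonspecific rim and a trough at roughly 50-100 µm. It shows that enough peptide arrives, with retention probably outweighing limited entry, but it gives no transport rate. Run parallel spheroids with non-inserting K-pHLIP and compare depth profiles in 20 µm bins. If both label the rim and only pHLIP labels the core, report an acidic inner compartment, and give no pH value without independent calibration.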